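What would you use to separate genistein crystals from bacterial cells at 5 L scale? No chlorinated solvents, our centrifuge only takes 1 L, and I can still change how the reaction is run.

I'd let the crystals settle, siphon off the cells, and finish with a hot ethanol recrystallization. Genistein crystals are denser and usually much larger than bacteria, so gravity can handle the 5 L and the centrifuge only sees a small slurry. Try 100 mL in a cylinder first, and assay both layers after an hour or two. Also try fresh broth on 16 to 40 µm sintered glass, which passes cells and may let you skip settling.

Since you can change the reaction, aim for larger crystals and fewer cells:

- Use washed cells in buffer if the catalyst allows, at the lowest loading that completes the reaction.
- Start unseeded, since seeding a cell broth can make it harder to filter, possibly by spreading growth over many small particles. Genistein may behave differently, so if separation is poor, test 1 to 2% seed, relative to expected product and added at saturation, against an unseeded control for separation time and recovery.
- Feed substrate over several hours, minimize cosolvent and stir just enough for suspension and any oxygen demand.
- Run to completion, because undissolved substrate will settle with the product, and harvest before the cells lyse.

At harvest, bring the pH to about 6, as genistein becomes more soluble above neutrality and stronger acid can flocculate the cells. Cool, settle, siphon, and wash the sediment two or three times with about 500 mL of water. Collect it by filtration or a few minutes at 100 to 300 g. Dissolve it in hot ethanol, starting at roughly 50 to 100 mL per gram, and filter through a little Celite. Concentrate, add warm water until just cloudy and cool slowly. Rinse the vessel and probes with the same ethanol, as crust can hold a good share of the yield.

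If the crystals won't settle, pellet everything in five or six spins and extract twice with ethanol or acetone. That is the most dependable fallback, though it brings along more lipid. If you lack centrifuge time, collect everything with 10 to 20 g/L of Celite and extract the cake. For repeated batches, cells immobilized in alginate can be sieved out and reused, provided crystals don't form inside the beads. I'd avoid dissolving the product with strong alkali, which lyses cells and can degrade genistein.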